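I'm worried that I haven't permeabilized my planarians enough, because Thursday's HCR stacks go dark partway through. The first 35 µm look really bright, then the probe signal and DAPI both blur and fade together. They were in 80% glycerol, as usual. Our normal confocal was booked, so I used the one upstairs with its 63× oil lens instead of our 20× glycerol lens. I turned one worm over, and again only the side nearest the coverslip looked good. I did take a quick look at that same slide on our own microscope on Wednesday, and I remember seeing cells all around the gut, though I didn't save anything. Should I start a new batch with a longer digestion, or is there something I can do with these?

Keep these worms and reimage them on your 20× glycerol lens. The likeliest cause is refractive index mismatch between the oil (1.52) and 80% glycerol (about 1.45), which blurs and dims every channel as you focus deeper. DAPI usually penetrates easily, the good side follows the coverslip when you flip the worm, and you saw deep cells on Wednesday, all of which points to optics.

Store the slide dark at 4°C and clean all the oil off the coverslip. Then take a stack of the same worm, setting the correction collar, if there is one, for the sharpest image at mid-depth.

- If DAPI and probe are both sharp around the gut, carry on with your usual protocol. Some gradual dimming is normal, and ramping the laser with depth helps.
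- If both still blur, remount in fresh 80% glycerol after an overnight soak, with a thin spacer and the worm against a #1.5 coverslip.
- If deep nuclei are crisp but the probe is missing where you expect expression, then test DEEP-Clear S1 (THEED, Triton X-100 and urea) in place of digestion on a few new worms. Give it 30 minutes at 37°C after bleaching, then wash in 5× SSCT. It improves both deep labeling and cell brightness, whereas proteinase K mainly helps penetration, and overdoing it damages the epidermis.

For more detail, use a high-aperture glycerol or silicone objective. If the upstairs oil lens is your only option, step a spare worm into 97% thiodiethanol, which matches oil, and check that your dyes tolerate it.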